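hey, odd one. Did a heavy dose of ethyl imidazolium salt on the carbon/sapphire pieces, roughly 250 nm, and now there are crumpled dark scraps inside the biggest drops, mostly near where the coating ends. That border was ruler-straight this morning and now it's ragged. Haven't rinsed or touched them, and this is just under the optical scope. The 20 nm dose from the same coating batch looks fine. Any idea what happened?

Most likely the liquid crept under the carbon and floated it off the sapphire. The dark scraps would be pieces of your coating, which explains the newly ragged border. Evaporated carbon adheres weakly to smooth oxides, and big drops reaching an exposed edge give the liquid a way in. Once loose, the film tears and crumples under its own stress and surface tension. The 20 nm dose probably never made drops large enough to do that.

To check, look at the border in transmitted light, ideally against an earlier photo. Lost carbon will leave clear patches beside the drops with scraps, perhaps with folded flaps. Photograph the same spot again in an hour to see whether it is advancing. Don't rinse, since that could strip more film and remove the evidence.

A dirty substrate or stressed coating could have contributed, so inspect an undosed piece from that batch for lifting. Decomposed material spat from the source is much less likely, because it would land all over and leave the border straight. For a direct test, put a tiny drop of fresh liquid across the coating edge of a spare piece and another in the middle. Peeling only at the edge confirms the entry route, while peeling at both suggests pinholes or generally poor adhesion.

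Next time, use a lower dose and image promptly, since heavy doses can open thin carbon away from the edges too. The limit depends on the liquid and support, so find yours with a short series, say 20, 40, 75 and 150 nm. Mask the deposition so the liquid stays a millimetre or two inside the carbon border, and keep clips and tweezers off that area. Solvent-clean and plasma or UV-ozone treat the sapphire just before coating. If it still lifts, put 2 to 5 nm of chromium or titanium under the carbon, then check that the wetting is unchanged.

Leave the damaged regions out of your analysis, since those drops are partly sitting on sapphire. Areas well away from the edge may still be usable, but first check between the drops by SEM or AFM for exposed sapphire, as small openings won't show optically. The 20 nm sample should be fine.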